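A hasty reader would take the plateau to mean that the treatment had finished its work. EDTA speeds NADPH production by cyanobacterial membranes by relieving proton backpressure, but it also removes their loosely bound light-collecting antennae. In dim light, that loss cancels further gains as the dose rises.

A sparse patch on a fish retina can be equally deceptive. Labelling cone cells by RNA hybridization requires harsh processing that probably tears some away. The survivors label cleanly, so the gap looks natural. Each procedure appears to subtract from the specimen it was meant to reveal.

**Worked case**

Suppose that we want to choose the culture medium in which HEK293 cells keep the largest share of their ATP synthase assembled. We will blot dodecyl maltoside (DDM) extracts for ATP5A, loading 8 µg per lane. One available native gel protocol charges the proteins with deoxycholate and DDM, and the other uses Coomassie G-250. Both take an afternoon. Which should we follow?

Either additive will coat an assembly held together without covalent bonds. Anything that binds so extensively may also loosen parts, leaving them to be scored as missing, like the antennae and cones. Analogy cannot say which additive is harsher, but Coomassie is known to be able to split the enzyme's F1 head from its Fo base. Assembly then reads low, perhaps unequally between media, and the best medium could be rejected.

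Follow the first protocol, high-resolution clear-native PAGE, which avoids this dye-induced splitting. Use 0.05% sodium deoxycholate and 0.02% DDM at the cathode, and load with glycerol and Ponceau S, with no Coomassie anywhere. Match the detergent-to-protein ratio across extracts, and compare the fraction of each lane's ATP5A found in the 610 kDa band.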